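A hasty reader would call a peptide inert because it leaves sodium conductance unchanged in resting sensory neurons. Yet this peptide, which unhooks a channel from its anchor, lowers conductance after sensitization, probably because newly surfaced channels need anchoring.

Certain mouse gut T cells similarly seem unable to make the immune signal IFN-γ under standard stimulation. Prime them with another signal, IL-23, and they produce it, possibly because they retain its receptor. Both negatives reflect a missing cue.

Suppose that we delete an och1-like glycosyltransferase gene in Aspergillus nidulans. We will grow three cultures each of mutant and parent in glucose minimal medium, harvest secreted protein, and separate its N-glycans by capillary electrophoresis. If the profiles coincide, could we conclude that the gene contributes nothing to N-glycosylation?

That general claim rests on one simplified condition, where an uncalled function would look nonexistent.

| System | Quiet condition | Revealing condition |
|---|---|---|
| Neurons | Rest | Sensitization |
| T cells | Standard stimulus | IL-23 priming |
| Fungus | Minimal medium, perhaps | To be found |

We could conclude only that no difference is detectable in this medium. In A. fumigatus, Och1-dependent glycans appear in Sabouraud broth but not minimal medium, probably through altered expression. For A. nidulans this is a suspicion, so check it:

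- Pilot several media, including Sabouraud, alongside minimal medium.
- Use one batch of each, with uninoculated blanks.
- Include a constitutively complemented strain. Extra peaks there alone suggest a working but uninduced enzyme.
- If all three strains match, check expression and consider redundant enzymes.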